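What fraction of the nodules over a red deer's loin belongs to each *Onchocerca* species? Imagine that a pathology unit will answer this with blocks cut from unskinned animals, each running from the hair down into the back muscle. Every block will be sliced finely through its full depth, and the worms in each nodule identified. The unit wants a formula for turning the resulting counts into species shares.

A nodule can be counted only if the tissue holding it reaches the bench. Let J and F be the true numbers of *O. jakutensis* and *O. flexuosa* nodules in the sampled area, and let a and b be the fractions of each retained in the material examined. The numbers available to count are j = aJ and f = bF, so the apparent share of *O. flexuosa* is bF/(aJ + bF). With both species present, this equals the true share only when a = b.

Removed hides break that equality. Skinning a red deer carries off the *O. jakutensis* nodules and leaves those of *O. flexuosa* on the carcass, pushing b below a. This is known from inspection, without counts that would give b a value, and it is why skinned animals are searched on both surfaces.

These blocks come from unskinned deer. Skin, loose tissue and fascia all arrive together, so a = b = 1 at whatever depth either species lies. Use the counts as they stand, and report f/(j + f) for *O. flexuosa* and j/(j + f) for *O. jakutensis*.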